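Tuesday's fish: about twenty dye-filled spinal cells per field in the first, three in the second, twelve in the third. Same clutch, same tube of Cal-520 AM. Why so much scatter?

Most likely the dye reached the cord better in some fish than in others. AM esters penetrate tissue poorly, so small differences in overlying tissue or pipette position can easily turn twenty cells into three. That scatter is common, and the rebound in fish three argues against the tube going off.

I'd consider these causes, in order:

1. Access varied. The sign is bright muscle or surface tissue over a dim cord, with labeled cells clustered near the entry point. Use the same segments, tip position and depth each time, and if you remove skin, clear the same area and avoid tearing the muscle.
2. The dose varied. Cal-520 AM can precipitate and partly block a pipette, leaving everything dim, muscle included. Make the working solution fresh with Pluronic, spin or filter it, and check the ejected drop before each fish. Keep loading time and temperature fixed, allowing a full hour.
3. The second fish was injured or unhealthy. Look for sluggish blood flow, cloudy tissue, or rounded, bright cells that never flicker. Use lower pressure and gentler handling, and discard fish with poor circulation.
4. The fields weren't comparable. A slight roll or change of focus moves whole rows of somata out of view, so count through the cord's depth over the same two segments.

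The quickest check is to reopen Tuesday's images at identical contrast settings and look at the tissue around the cord in fish two. Bright surroundings suggest access, uniform dimness suggests dose, and swollen cells suggest damage. Next time, a little red Alexa Fluor 594 in the mix will show where the solution goes. Count responding cells after a touch stimulus too, since healthy Cal-520 cells can be nearly invisible at rest.

If five or six standardized fish still vary this much, load spares and screen them, or inject directly into the cord if you aren't already. If you only need motor neurons, try backfilling from muscle with a dextran indicator. In zebrafish larvae, bathing skinned, intact muscle in 50 µg/ml Calcium Green-1 AM for an hour also loads mostly motor neurons, probably through their axons. Cal-520 AM may behave differently, so check it against a red backfill.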